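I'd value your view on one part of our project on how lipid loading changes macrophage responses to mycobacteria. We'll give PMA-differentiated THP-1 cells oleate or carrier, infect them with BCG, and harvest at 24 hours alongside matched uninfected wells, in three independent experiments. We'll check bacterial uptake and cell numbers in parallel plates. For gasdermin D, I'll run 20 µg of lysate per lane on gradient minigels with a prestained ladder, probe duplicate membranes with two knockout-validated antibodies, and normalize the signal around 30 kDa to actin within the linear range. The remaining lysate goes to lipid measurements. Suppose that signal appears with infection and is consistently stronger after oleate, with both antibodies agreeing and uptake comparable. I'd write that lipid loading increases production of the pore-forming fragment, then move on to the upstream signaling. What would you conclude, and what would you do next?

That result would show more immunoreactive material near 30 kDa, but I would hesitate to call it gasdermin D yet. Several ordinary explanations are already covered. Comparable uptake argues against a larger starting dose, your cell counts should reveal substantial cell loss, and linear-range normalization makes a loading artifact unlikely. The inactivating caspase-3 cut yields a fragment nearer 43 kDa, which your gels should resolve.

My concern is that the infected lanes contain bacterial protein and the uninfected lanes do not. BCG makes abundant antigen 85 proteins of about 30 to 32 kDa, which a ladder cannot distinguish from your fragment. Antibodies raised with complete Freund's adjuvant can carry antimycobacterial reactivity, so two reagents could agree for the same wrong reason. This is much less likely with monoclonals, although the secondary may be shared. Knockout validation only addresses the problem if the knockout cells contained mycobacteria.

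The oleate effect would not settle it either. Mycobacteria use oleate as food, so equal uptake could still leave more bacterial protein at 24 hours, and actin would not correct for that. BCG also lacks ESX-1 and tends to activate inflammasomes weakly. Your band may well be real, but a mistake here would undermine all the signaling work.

A lane of infected knockout cells is worthwhile for that reason, but it only identifies the parent protein. Your sentence names a specific cleavage product, so what would you compare it with? The plan contains no authentic sample of that product. This matters more than one could predict, because there is experimental evidence, though not much, that THP-1 cells carrying mycobacteria can yield two gasdermin D species only 1 to 2 kDa apart. Separate antibodies can detect both, yet just one migrates like the pore-forming form. Nobody should assume the other is either active or inactive, and measuring them together could misstate the oleate effect.

I would hold the claim and prepare lysate from differentiated THP-1 cells given LPS followed by nigericin. Load it alongside your carrier, oleate and infected knockout samples on a 12% gel, spread the 30 kDa region well, and keep exposures light. Measure each band separately. Proceed to the signaling only if the knockout-sensitive band aligned with the nigericin product increases across your three experiments.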